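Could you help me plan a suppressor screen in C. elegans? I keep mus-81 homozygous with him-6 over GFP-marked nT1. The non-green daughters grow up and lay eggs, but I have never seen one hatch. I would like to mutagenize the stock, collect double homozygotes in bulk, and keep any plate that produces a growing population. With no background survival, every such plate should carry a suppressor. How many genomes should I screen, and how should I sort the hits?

Settle the baseline before sizing the screen, because your selection only works if the zero belongs to the genotype. The parental balancer can affect viability even in homozygotes that no longer carry it. For mus-81; him-6, expect no viable progeny through nT1 but about 15–20% through hT2. The unsuppressed double can propagate, so growth alone would not identify a suppressor. Counting more eggs will not expose this, since all your mothers share one stock history.

1. Outcross the mutations at least four times. Build mus-81/hT2; him-6 with GFP-marked hT2, and freeze it early, because him-6 destabilizes the genome.
2. Pick non-green L4 hermaphrodites from green mothers and divide hatched eggs by eggs laid. Use only these first-generation homozygotes, as viability fluctuates later.
3. Score both single mutants alongside them and multiply their viabilities. Values near 0.84 and 0.43 predict about 36%, so 15–20% is a synthetic reduction.
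4. Separately, grow the doubles without a balancer for several generations and genotype the survivors. A continuing line rules out complete lethality.
5. Repeat with a second allele to make an existing background suppressor less likely.
6. If nothing hatches again, recover doubles from unbalanced heterozygotes by genotyping. Until another route agrees, attribute a zero only to the stock it came from, naming the balancer. Report both routes if they disagree, and favor the one backed by propagation and a second allele.

If the baseline is near one in five, redesign the screen around hatching that is reproducibly higher than in unmutagenized hT2-derived controls. Pilot that assay to see how many lines you can score, and retest hits after outcrossing.

The cause of the balancer effect is unknown, direct comparisons are scarce, and genetic background may contribute. Measure your own baseline before you mutagenize anything.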